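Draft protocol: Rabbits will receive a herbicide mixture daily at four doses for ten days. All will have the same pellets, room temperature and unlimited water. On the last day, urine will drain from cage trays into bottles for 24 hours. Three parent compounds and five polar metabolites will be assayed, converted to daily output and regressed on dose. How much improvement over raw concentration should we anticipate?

Comments: This protocol tackles one source of variation twice, first by standardising conditions and then by calculation. The second attempt has only the leftovers to work on, yet carries all the uncertainty of the extra measurement.

The shared conditions and long collection probably absorb much of the variation in dilution, and urine left on trays will make volumes inexact. Daily output could thus be the noisier measure, and a promised improvement might fail to appear even with a sound assay.

Anticipate little, and allow for losses. In uniformly kept rats, conversion can weaken most of a panel's dose correlations, with slight benefit at best even for polar metabolites. Rabbits may differ, so add these steps to find out:

1. Name concentration as the primary measure, and check whether volume changes with dose, since conversion would then alter the signal too.
2. For each analyte's detected values, centre log concentration and log volume on their dose-group means, and regress the former on the latter. Pure dilution gives a slope of −1, and conversion reduces log-scale scatter only below −0.5.
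3. Fit both measures in the same rabbits, and bootstrap within dose groups. Adopt daily output only where the R² gain is convincing.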